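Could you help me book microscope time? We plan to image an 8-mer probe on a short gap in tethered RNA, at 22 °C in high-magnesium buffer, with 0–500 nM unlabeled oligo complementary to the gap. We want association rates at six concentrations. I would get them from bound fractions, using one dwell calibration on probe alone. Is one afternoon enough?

Allow longer, because your schedule carries a lifetime measured without a rival into samples that contain one. A rival for empty sites may also cut visits short, perhaps by gaining a foothold when the occupant partly lets go. If your oligo does so, the calibration will be too long, and your association rates too low.

In short DNA gaps, 100–600 nM complementary oligo can markedly shorten probe dwell without a designed toehold. Results differ between labs, and for RNA this is only a suspicion, so book a pilot first. Titrate matched and single-mismatch oligos separately, including zero, and measure dwell, event frequency and total binding at each point. Finish without competitor to check for lost sites. If dwell stays flat, one calibration will serve. If it falls, schedule enough recording to fit it at every concentration.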